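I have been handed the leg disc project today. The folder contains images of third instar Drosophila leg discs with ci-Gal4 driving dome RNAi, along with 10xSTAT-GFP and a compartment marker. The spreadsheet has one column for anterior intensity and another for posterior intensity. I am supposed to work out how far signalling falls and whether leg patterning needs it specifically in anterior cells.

Cells that cannot receive a signal can still send it. In the wing disc they send more, because JAK/STAT normally keeps upd expression in check. Anterior dome or stat92E knockdown there lifts posterior activity enough to change notum into wing. I cannot assume that legs do this, but I cannot yet trust my posterior column as a denominator either.

First I need driver-only leg discs, staged and imaged alongside fresh knockdowns. I will divide anterior by control anterior and posterior by control posterior. I also need upd in situs from early and late third instar. More transcript anteriorly, together with more GFP posteriorly, would point to the same feedback. In that case a within-disc ratio would inflate the loss, and some patterning defects might come from overstimulated neighbours.

My question is about a local requirement, so I will also cross in tailless, dominant-negative Dome. It soaks up Upd and avoids the neighbour effect in the wing, though its block may be weaker. I will score patterning in both compartments with both inhibitors.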